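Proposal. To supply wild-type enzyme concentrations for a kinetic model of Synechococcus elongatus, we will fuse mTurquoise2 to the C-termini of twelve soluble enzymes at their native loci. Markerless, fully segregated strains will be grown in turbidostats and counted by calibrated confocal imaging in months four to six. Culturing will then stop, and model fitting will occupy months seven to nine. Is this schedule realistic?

Review. The schedule passes straight from measuring labelled strains to modelling the unlabelled one, with no time for connecting the two. A label can shift the abundance of whatever carries it. When all the inputs share a label, they may be consistent with one another and still be wrong together.

Your model could absorb such a shift unnoticed. If the fusions are scarcer than the native enzymes, fitting to wild-type fluxes will inflate the catalytic rates or suggest bottlenecks that don't exist. There is reason to suspect this, because C-terminal mNeonGreen-3xFLAG tends to reduce proteins in this organism to about half their usual level, even without a scar or marker. Few proteins underpin that figure, its cause is uncertain, and your tag may behave differently.

I would therefore add a month of proteomics before the turbidostats are shut down. Choose several unrelated enzymes, and grow about four replicates of each tagged strain alongside wild type. Compare whole-cell lysates on native peptides that both forms contain. Normalize to the bulk proteome, because an untagged binding partner can decline with the fusion and conceal the loss.

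Divide each count by its tagged-to-wild-type ratio before fitting begins. Use one factor for all twelve only if the measured ratios agree, and reserve time to measure the rest if they don't.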